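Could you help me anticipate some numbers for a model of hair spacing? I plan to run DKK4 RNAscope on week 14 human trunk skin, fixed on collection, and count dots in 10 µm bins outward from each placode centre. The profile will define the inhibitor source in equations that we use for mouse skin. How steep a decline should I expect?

Your equations give a particular molecule the same job in two species. Yet matching patterns, even when driven by the same pathway, can involve different sets of expressed genes. If the mouse inhibitor is scarcely transcribed in your tissue, you will be fitting background dots, and might mistake a flat profile for a broad, uniform source.

A flat profile is what I expect. DKK4 stains strongly in mouse placodes, but in uncultured human fetal skin it sits at background in placodes, the epidermis between them and the dermis. Other WNT targets are expressed, and the difference has no known explanation. The evidence is narrow, and doesn't exclude trace expression or a function.

Set up the experiment to support a negative result. Locate placode centres with EDAR or FGF20. Prove the human probe on explants given 250 ng/mL WNT3A plus 500 ng/mL RSPO2 for about 20 hours. With species-matched probes, mouse embryonic skin should be strong, native human skin blank, vehicle explants weak and stimulated explants clearly brighter. Don't fit the explant profiles, because culture itself induces the gene. If the controls behave that way, report native DKK4 as below detection and fit no gradient to it.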